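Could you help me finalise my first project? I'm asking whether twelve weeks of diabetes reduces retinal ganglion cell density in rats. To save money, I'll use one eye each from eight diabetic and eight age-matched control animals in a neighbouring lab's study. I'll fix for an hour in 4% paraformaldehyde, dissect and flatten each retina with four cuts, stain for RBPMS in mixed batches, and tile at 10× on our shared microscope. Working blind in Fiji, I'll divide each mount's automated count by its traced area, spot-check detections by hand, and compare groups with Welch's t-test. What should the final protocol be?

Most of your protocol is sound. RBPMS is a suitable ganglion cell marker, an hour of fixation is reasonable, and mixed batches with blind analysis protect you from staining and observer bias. The step to examine is the traced outline, because an average is comparable only when it covers comparable tissue. What decides where each outline ends? Partly your scissors do, especially while you are learning to separate the retina from the front of the eye. Ganglion cell density drops steeply towards that edge, so a closely trimmed mount will appear denser than an intact one, while also giving a lower total count. You cannot assume that diabetic and control tissue will survive handling equally, and even a modest imbalance could hide a small loss of cells.

Prepare and image the retinas as you proposed, but make your primary outcome the density within one fixed distance of the optic disc. Choose that distance on coded images as the furthest that all the mounts reach, and count only actual tissue in the area. Run Welch's test on those sixteen values, stating that the far periphery was excluded. Show whole-mount densities too, since a group difference that changes after this restriction may reflect unequal coverage.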